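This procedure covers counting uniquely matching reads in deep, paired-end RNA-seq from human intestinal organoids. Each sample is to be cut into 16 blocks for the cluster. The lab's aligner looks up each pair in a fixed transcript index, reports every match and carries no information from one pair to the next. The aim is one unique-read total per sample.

Dividing a sample needs care with default HISAT2, where it causes some reads with multiple placements to be reported as unique. Our aligner decides each pair from that pair and the fixed index alone. Block boundaries cannot change the evidence it uses, so follow the ordinary parallel procedure.

1. Cut both mate files at the same record boundaries, because the two reads of a pair must reach the aligner together.
2. Run all 16 blocks with the same program version, index and options, so that every pair is judged by the same rules.
3. Confirm that every job finished and that the numbers of pairs processed sum to the input. This catches missing or duplicated blocks.
4. Merge the outputs under the sample's name, so that reads from different organoid cultures stay separate.
5. Count the pairs with exactly one match and report that total. An additional whole-sample run would find the same matches, so proceed directly to analysis.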